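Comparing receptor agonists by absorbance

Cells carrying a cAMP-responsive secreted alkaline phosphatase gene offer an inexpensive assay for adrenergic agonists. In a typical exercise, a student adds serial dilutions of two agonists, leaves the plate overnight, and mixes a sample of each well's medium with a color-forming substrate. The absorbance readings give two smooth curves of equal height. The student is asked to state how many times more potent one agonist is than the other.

The answer may depend heavily on when the medium was sampled. Phosphatase builds up throughout the incubation, and a slower agonist's EC50 can continue falling after its rival's has steadied. One overnight plate cannot show this.

Collect complete curves after several incubation lengths, and divide one EC50 by the other at each. Compare onset through an upstream signal, such as CREB phosphorylation, using each agonist's EC80 from a stated time. Quote a single ratio for the window only if it holds steady across independent experiments. Otherwise, label each ratio with its time.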